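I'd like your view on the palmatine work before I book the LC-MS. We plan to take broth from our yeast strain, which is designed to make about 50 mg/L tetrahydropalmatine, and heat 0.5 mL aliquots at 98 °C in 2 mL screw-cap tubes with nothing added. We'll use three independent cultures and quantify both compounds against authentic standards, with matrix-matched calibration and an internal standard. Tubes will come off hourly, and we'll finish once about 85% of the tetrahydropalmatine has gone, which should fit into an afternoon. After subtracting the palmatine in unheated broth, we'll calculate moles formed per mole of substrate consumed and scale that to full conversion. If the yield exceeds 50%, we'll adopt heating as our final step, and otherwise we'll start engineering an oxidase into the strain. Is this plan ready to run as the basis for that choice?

Your sealed tubes should hold plenty of oxygen. Each contains about 70 nanomoles of tetrahydropalmatine under roughly 12 micromoles of oxygen, which leaves a wide margin even if the broth consumes some. Good screw caps should limit evaporation, your calibration addresses matrix effects, and the unheated sample accounts for palmatine already present.

My concern is scaling from 85% consumption to full conversion. That works if palmatine appears in a fixed proportion as the substrate disappears. But this is a four-electron oxidation, which is expected to pass through a partly oxidized species such as an iminium or dihydropalmatine. Tetrahydropalmatine counts as consumed after the first step, while palmatine appears only after the second. If the second is slower, much of the material could still be in between when you stop, and measuring only those two compounds would make it look permanently lost.

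Suppose, for illustration, that of every 100 starting molecules, 15 remain, 34 have become palmatine, 40 are intermediate and 11 have degraded. You would calculate a 40% yield and start engineering an oxidase, although further heating could give 74% from the existing product and intermediate alone. Three cultures could agree closely on that misleading figure, because all would share the same lag.

I am confident that the calculation has this weakness, though I cannot tell how much intermediate will accumulate in your broth. The hourly samples might reveal it as a rising ratio of product formed to substrate consumed, but they would not reliably tell you where that ratio ends. Palmatine could also degrade with longer heating, which extrapolation would miss as well. A few more tubes cost very little beside an unnecessary strain engineering project.

So book the LC-MS, but change the stopping rule. Keep the hourly samples and prepare enough extra tubes to continue overnight and into the next day, ending when palmatine itself levels off or begins to fall. Divide the net palmatine at the best time point by the measured starting tetrahydropalmatine, and adopt heating if that observed yield exceeds 50% across your cultures.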